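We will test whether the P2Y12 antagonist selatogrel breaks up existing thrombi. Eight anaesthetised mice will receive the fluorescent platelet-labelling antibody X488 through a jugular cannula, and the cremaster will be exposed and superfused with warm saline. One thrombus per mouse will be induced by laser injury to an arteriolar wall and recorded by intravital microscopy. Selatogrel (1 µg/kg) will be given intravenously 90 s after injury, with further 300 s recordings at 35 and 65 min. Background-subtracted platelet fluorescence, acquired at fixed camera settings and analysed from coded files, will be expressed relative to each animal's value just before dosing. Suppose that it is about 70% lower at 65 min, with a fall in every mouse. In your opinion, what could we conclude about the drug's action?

I start with what else could dim this thrombus. X488 is designed to label platelets with little functional effect, and warm saline and the cannula should do little if conditions stay steady. The excitation light, though, also bleaches the label, and fixed camera settings cannot correct that. Platelets retained through repeated 300 s recordings could lose appreciable signal without leaving.

The laser matters more. It makes a small, brief injury, and the resulting thrombus typically peaks within roughly one to three minutes, then sheds much of its platelet mass unaided. Dosing at 90 s puts my reference value near that peak. Could natural regression reach 70% in an hour? It easily could, and in every mouse, so neither consistency nor coded analysis helps me separate it from a drug effect.

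I could conclude only that platelet fluorescence fell after dosing. Selatogrel may well disperse thrombi, but untreated mice would probably show a large fall too. I would randomise mice to drug or vehicle with identical injury, injection and illumination, record closely through the first minutes after dosing, and check thrombus size in brightfield. Faster or deeper loss than with vehicle would be the evidence needed.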